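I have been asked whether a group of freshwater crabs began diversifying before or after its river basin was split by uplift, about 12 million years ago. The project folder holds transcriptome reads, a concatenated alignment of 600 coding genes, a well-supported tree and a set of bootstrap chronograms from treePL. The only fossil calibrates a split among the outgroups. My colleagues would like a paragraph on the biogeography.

A quick comparison with the bootstrap interval could rule the uplift in or out because of how the sequences were processed. Alignment and filtering can shift an age by tens of percent without altering the backbone, and every replicate shares those choices. I will reproduce the existing alignment, add a different one so that at least one is codon-aware, and filter each at 15%, 50% and 80% of genes per sample. Keeping the fossil fixed, I will redo branch lengths, smoothing and bootstrap dating for all six. I will report their spread and write "before" or "after" only if every defensible version agrees.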